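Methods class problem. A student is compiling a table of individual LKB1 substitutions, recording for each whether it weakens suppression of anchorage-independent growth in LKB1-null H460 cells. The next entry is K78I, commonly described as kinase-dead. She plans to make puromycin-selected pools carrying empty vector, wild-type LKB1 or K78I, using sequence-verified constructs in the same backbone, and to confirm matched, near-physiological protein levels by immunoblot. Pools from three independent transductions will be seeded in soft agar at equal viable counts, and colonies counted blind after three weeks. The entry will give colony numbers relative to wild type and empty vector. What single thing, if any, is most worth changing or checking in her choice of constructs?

The entry has to say whether this particular substitution weakens growth suppression, so I should judge the constructs against that claim. K78I replaces the conserved lysine that helps position ATP, and it is normally used as a stand-in for loss of catalysis. That use requires the mutation to leave everything else intact, which is not guaranteed for LKB1, whose activity and localization depend on assembly with STRAD and MO25. The mutant might also retain a trace of activity. If she were concluding that suppression requires kinase activity, I would want a second, independent inactive mutant. But she is recording what K78I does, and any effect on folding, binding or localization is part of that. A different substitution would simply be another row in the table.

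Could something other than the substitution separate the pools? Sequence verification and a shared backbone dispose of stray mutations and promoter differences. Matched, near-physiological protein levels address both a poorly expressed mutant looking defective and overexpression hiding a partial defect. H460 cells have no functional endogenous LKB1 to supply activity or to be inhibited by the mutant. Pools from three independent transductions make integration effects and clonal quirks unlikely, while equal viable seeding and blind counting protect the readout.

The comparison also needs wild-type LKB1 to suppress colony formation in these cells, and selection could favor cells that have lost its expression. Her immunoblot checks expression in the selected pools, and wild type against empty vector measures the available range within the same experiment. If that range were absent, she would see it and know that the mutant could not be scored.

I find nothing worth changing or additionally checking in her constructs. Empty vector, wild type and K78I carry little risk of giving a misleading entry for this substitution, and she should go ahead as planned.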